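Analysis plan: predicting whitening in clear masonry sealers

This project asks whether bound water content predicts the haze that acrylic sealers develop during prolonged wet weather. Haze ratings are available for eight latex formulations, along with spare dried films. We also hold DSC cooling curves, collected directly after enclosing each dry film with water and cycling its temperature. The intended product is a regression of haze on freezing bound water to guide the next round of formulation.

A cooling curve can register as bound only the water that has already entered the polymer, and dried latex takes days to fill. The existing curves will therefore be excluded from the regression. They may lack the freezing bound peak entirely and understate total bound water by as much as half, which could hide a real relationship with haze.

New predictors will come from weighed dry films, matched in thickness and annealing, that have spent seven days in excess deionized water before being sealed in pans. After a heat–cool–heat sequence from −60 to 60 °C at 5 °C/min, we will analyze the following cooling run. The predictor is the heat released between about −40 and −50 °C, divided by the crystallization enthalpy and dry mass. One stated enthalpy convention will apply throughout.

Any formulation without that signal will be soaked longer before entering the model as zero. Because support for seven days comes from a narrow range of acrylics, parallel pieces will be weighed daily. Polyethylene glycol grafts in particular can prolong uptake. If weights are still rising, haze will be regressed on values explicitly described as seven-day measurements.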